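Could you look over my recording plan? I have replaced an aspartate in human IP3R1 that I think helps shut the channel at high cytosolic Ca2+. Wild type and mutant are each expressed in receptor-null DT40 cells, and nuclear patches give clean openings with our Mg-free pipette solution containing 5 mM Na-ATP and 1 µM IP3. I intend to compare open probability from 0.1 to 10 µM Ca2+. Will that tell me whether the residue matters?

Change the ATP first. Free ATP tunes Ca2+ sensitivity with an EC50 near 150 µM, so your solution is saturating and can make a defective mutant shut down normally. Changing IP3 will not expose the defect.

Compare the genotypes at 100 µM Na-ATP, adding 30, 100 and 300 µM free Ca2+. Concentrate patches where wild-type activity falls, and look for the mutant staying more active. Keep 5 mM ATP as a second condition, buffering and measuring free Ca2+ separately. Evidence for masking covers only one site, so this pairing checks yours.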